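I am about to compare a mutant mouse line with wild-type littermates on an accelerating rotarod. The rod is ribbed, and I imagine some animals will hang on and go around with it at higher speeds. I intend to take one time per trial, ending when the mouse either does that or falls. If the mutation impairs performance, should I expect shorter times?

These times come from a sequence of events. A mouse walks, may cling through a full passive rotation, and may stay aboard well beyond it. Your rule captures only the opening phase, so expect shorter times only if the deficit appears there. Young adult Myt1l+/- mice on C57BL/6N fall early with no detectable change in time to first rotation. For your line, that pattern is a risk to check.

Run three trials daily for two days, with at least 60 minutes between trials. Note the first complete rotation without touching the mouse, continue to a fall or 300 seconds, and record that time and the total turns. Mark trials without rotations and assign their ending time to both measures.

Now compare genotypes twice. Equal gaps place the difference before clinging. A gap confined to falls places it afterward, provided the confidence interval for first rotation excludes a meaningful deficit. Earlier falls alone do not establish poor coordination. Report when the groups separate, and follow a late gap with weight comparisons within each sex, then grip and beam tests if it persists.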